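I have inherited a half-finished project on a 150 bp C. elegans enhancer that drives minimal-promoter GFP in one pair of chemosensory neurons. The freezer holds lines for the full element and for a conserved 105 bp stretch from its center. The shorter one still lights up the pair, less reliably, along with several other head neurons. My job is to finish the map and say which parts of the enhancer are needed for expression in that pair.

It is tempting to cross off the outer 45 bp. Yet all I know is that the center can drive some expression when joined directly to the vector. It may be reaching the pair through a general neuronal activity that the full element controls differently. With the outer bases present but changed, that same center might give nothing.

My reference must be the shortest piece that labels the pair specifically, which for now is all 150 bp. Poor conservation is no reason to discard its edges. Every truncation gets separate scores for the pair, other neurons and non-neuronal cells, and the 105 bp piece gets tested backward too.

The priority is a set of six constructs. Three lack the upstream flank, the downstream flank or both. Three keep the full length, with those same flanks swapped for unrelated bases. Since the sets differ in spacing and junctions, I can't predict either from the other.

After that I'll halve the center and mutate successive blocks, watching for gains as well as losses, because an activator and a repressive segment may sit side by side. Interesting changes must be remade in the 150 bp version. My map will state the context in which each segment was needed or sufficient.

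What if the swaps are dark while the deletions glow? I could have introduced a repressor site, but doing so in two nonoverlapping places is less likely. I'll use a second replacement sequence and trim the native ends in smaller steps, without expecting brightness to track length. Each negative needs several independent, marker-positive lines scored alongside the reference.

Such a disagreement is known to be possible, though its frequency is unknown. It wouldn't prove that the flanks counter repression in the center, and I'd have to edit the locus before claiming anything about the endogenous gene.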